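Where does a wrong assumption end up? Virologists estimate how many genomes start replicating in a plant cell from how often two reporter colours coincide. If they assume even shares when one colour is rarer, the scarce coincidences become too low a founder count.

Chemists fitting molecular energies may set each atom's baseline from the training average. The fitted interactions adapt, and an unsampled barrier can turn downhill, probably for lack of a deep binding well. In both fields, the mistake reappears in what was estimated.

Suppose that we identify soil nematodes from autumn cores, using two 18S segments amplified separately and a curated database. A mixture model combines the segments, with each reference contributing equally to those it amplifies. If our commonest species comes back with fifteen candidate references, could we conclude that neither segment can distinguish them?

Once again something is preset, and the estimates must accommodate it. Equal segment yields correspond to the colour shares and atomic baselines, and reference frequencies to the founders and interactions. But here the count could rise, as references amplifying in just one segment soak up its spare reads. We might abandon a perfectly informative marker.

So we couldn't conclude that. Joint reconstruction fits counts instead of intersecting candidates, and in bacteria, amplification bias and sequencing errors leave many species better resolved by one region. To learn whether our nematode suffers too, reconstruct the community from each segment alone, changing nothing else. Compare all three runs by exp(−Σ p ln p), with p the within-species reference proportions, and hold the least ambiguous list as provisional.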